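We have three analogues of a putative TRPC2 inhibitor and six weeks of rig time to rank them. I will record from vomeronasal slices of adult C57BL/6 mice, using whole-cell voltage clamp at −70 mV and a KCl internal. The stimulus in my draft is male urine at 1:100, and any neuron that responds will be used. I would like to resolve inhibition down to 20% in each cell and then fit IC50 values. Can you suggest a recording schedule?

What stands out is that you want to resolve 20% inhibition using 1:100 urine. At your holding potential it evokes about 3 pA, so you would be chasing a change of 0.6 pA, comparable to the noise. Holding at −100 mV would still leave a small current. Since any neuron will do, use 17β-estradiol 3,17-disulfate (E1050) and plan around 500 pA, which makes that change 100 pA.

1. Each day, dilute a DMSO stock to 10 nM in extracellular solution. Keep DMSO equal in all solutions.
2. Search the apical layer, where the steroid-sensitive V1R neurons sit. Reserve much of your rig time for this, because responders may be one in ten or fewer than one in a hundred. Calcium imaging may help you find them.
3. Hold at −70 mV and begin with focal 5 s pulses. The current should peak around 5–6 s after onset and decay with a time constant of a little over 2 s.
4. Confirm the amplitude before testing any analogue. The evidence comes from few cells in mice lacking one or both copies of the type 3 InsP3 receptor gene, some recorded with CsCl, so your animals and internal may behave differently.
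5. Repeat pulses in vehicle to determine the recovery interval, rundown and coefficient of variation (CV).
6. Choose n pulses per condition so that CV × √(2/n), the approximate standard error of a small block, is below 0.07. If your CV were 0.10, five pulses would suffice.
7. Apply the analogue and calculate 1 − I(drug)/I(control). Always use the same cell's control, because neurons differ by hundreds of picoamperes. Check recovery after washout.
8. Fit block against concentration for each analogue.

Report apparent IC50 values. A compound could be acting on the receptor or a downstream channel, so direct TRPC2 block needs a separate test.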